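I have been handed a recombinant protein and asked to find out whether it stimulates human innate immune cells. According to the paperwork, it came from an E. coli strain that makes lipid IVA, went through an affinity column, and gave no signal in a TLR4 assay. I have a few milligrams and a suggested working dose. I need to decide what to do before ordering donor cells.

My first instinct is to use it straight away, but what has actually been excluded? Only TLR4 activity has. These bacteria still make lipoproteins, and I could end up crediting their effects to my protein.

So I still want polymyxin B resin. It can remove much of the stimulating activity, perhaps because the culprits travel with lipid IVA. Support for that is slim, so I'll try a small portion first. I'll dialyze into PBS, set it to 1 mg/ml, and tumble it with washed resin, 200 µl per milligram, for 8 hours at room temperature.

How will I know it helped? Ordinary reporters might look reassuringly quiet even with a working lipopeptide control. I need the THP-1 NF-κB line with extra CD14, TLR4 and MD2. After removing the beads and filtering, I'll requantify and run matched dilutions beside saved starting material, so that losing protein doesn't fool me.

If my working dose stays above buffer, I'll repeat with new beads. Any later effect on donor cells still needs confirming with a mammalian-made batch.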